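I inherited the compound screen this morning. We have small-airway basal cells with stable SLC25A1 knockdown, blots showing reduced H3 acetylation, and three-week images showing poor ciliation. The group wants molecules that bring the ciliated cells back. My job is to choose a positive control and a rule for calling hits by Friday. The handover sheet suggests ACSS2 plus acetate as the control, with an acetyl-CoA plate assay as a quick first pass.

What must my positive control do? It has to make more ciliated cells. ACSS2 should lift acetyl-CoA, but with acetate in this background it will probably push ciliation lower still. If I calibrate hits against that, I could select compounds that aggravate the defect. A lysate cannot tell me whether the supply normally made by ACLY has been replaced.

So I want citrate back inside the cells. They have hardly any SLC13A5, which means I must express it before feeding citrate. I'll pilot transporter-bearing cells with and without the supplement, beside plain knockdown and non-targeting controls, and measure intracellular citrate. The recovery will likely be partial, so I need to see whether it clears well-to-well noise. Wild-type SLC25A1 re-expression, against equally expressed transport-dead R282H, gives me another candidate control.

I'll call hits on reproducible gains in ciliated area over vehicle at three weeks, confirmed by FOXJ1 mRNA. The acetyl-CoA filter goes.

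I can't say whether separate pools or overexpression damage explains the ACSS2 problem. Varying enzyme and acetate independently in both backgrounds can be a side experiment.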